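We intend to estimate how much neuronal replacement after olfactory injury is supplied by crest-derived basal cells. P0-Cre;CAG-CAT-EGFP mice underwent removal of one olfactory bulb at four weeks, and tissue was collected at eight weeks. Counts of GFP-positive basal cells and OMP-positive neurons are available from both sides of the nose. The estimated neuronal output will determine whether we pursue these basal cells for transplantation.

The transplantation decision will await a matching P0-Cre;ROSA26-lacZ cohort, with output calculated as labelled OMP-positive cells divided by all OMP-positive cells. That cross marks some postnatal neurons, whereas CAG-CAT-EGFP can mark only their neighbours, even with Wnt1-Cre substituted. Productive progenitors could therefore appear barren.

We will accept zero output only after demonstrating reporter recombination when P0-Cre acts, using stage-matched Cre, and near-complete neuronal labelling in injured, germline-recombined eight-week-old controls. Wnt1-Cre;ROSA26-lacZ will cross-check ancestry.

Since laboratories disagree, we will verify the reporter difference in our own tissue by immunostaining both.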